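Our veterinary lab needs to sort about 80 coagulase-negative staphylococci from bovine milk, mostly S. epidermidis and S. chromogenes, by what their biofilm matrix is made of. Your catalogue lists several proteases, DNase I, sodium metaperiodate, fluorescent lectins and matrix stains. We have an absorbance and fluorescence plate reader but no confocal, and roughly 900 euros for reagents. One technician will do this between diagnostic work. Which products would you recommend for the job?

I'd buy sodium metaperiodate, proteinase K and DNase I for a crystal violet detachment assay. With tissue-culture-treated 96-well plates, these should fit your budget if you choose standard lyophilised enzymes. Also budget for dispersin B, from another supplier if necessary. It cleaves the polysaccharide PIA, whereas periodate can leave PIA-dependent S. epidermidis biofilms intact even when the control strips. This varies between labs and is uncertain for S. chromogenes, so compare both on your isolates.

1. Screen all isolates for 24 hours at 37°C in TSB with 1% glucose. Type only clear biofilm formers, since weak ones give unreliable percentages.
2. Wash fresh biofilms and treat triplicate wells with 100 µl for two hours at 37°C. Separately use fresh 10 mM periodate in 50 mM acetate at pH 4.5 (in darkness), 100 µg/ml proteinase K in Tris at pH 7.5, and 100 µg/ml DNase I in Tris with magnesium and calcium. On a parallel plate, use 20 µg/ml dispersin B for 30 minutes at 30°C. Include matching buffer controls.
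3. Wash, stain with 0.1% crystal violet, rinse, dissolve in 33% acetic acid and read at 590 nm, diluting anything above 2.
4. Use over 50% removal as a working cutoff for dependence on PIA (dispersin B), protein or DNA, allowing mixed and unclassified categories. Removal by periodate but not dispersin B suggests another carbohydrate. Repeat on another day.

Include S. epidermidis RP62A (ATCC 35984) as the polysaccharide control and ATCC 12228 as the negative. Stained, dried plates can wait for reading, which suits diagnostic schedules.

If dispersin B is limited, prioritise periodate-resistant isolates, including protease-sensitive ones, which may be mixed. Record untested ones as "PIA undetermined". Spend any remainder on ambiguous isolates. Fluorescent wheat germ agglutinin suits your reader but also binds cell walls. I'd skip the other proteases and matrix stains.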